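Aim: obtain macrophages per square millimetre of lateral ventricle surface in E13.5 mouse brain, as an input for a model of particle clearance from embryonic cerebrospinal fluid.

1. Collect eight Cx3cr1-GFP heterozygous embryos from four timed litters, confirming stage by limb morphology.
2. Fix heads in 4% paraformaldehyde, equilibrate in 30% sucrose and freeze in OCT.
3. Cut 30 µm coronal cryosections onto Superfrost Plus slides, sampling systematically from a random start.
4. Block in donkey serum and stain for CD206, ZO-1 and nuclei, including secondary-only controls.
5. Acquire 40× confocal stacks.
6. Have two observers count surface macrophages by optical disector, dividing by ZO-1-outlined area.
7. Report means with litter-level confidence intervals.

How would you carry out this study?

Your model needs the number of cells sitting on the fluid side of the ventricular lining, so the question is whether those cells reach the microscope. Cryosectioning and disector counting work well for cells held within tissue. These macrophages rest on an open surface, and OCT applied around an intact head may barely enter the ventricle. Whatever sucrose or OCT surrounds them dissolves at the first wash, leaving them supported by a small attachment that the knife may have severed.

Cells could therefore be lost during cutting and staining while the ZO-1 surface remains intact. Superfrost Plus slides hold the tissue but may not hold a rounded cell lying above the glass. The result would be too low, and neither two observers nor tight litter-level intervals would reveal it.

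Marker choice is a smaller concern. CD206 is reasonable for these cells at this age, and the GFP channel will already show any luminal macrophages that lack it. Cx3cr1 heterozygosity is unlikely to alter the count greatly. ZO-1 is suitable even though mature ependyma has not formed, because it marks the apical junctions of the neuroepithelium. Shrinkage will affect the area somewhat, but probably matters less than losing cells.

I would make one change before committing the eight embryos, which is to count with the ventricle unopened. Fix the heads, clear them by an aqueous method that preserves GFP and dimensions, and image the ventricular surface in three dimensions, allowing longer antibody incubations. Count the GFP-positive cells on the luminal side, recording their CD206 status, and divide by the reconstructed area. Try this first on spare littermates alongside your cryosection protocol, and return to sections only if the densities agree. I am fairly sure that sections risk an undercount, which would make your model underestimate clearance, but I cannot predict its size.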